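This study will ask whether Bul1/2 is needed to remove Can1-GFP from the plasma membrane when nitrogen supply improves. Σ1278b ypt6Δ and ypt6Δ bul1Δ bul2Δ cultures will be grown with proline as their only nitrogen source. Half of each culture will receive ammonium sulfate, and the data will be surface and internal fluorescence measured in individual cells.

Growth on proline may conceal a Bul1/2 requirement when cycloheximide is the trigger. Our trigger is added ammonium, for which proline is a suitable starting medium and Can1 endocytosis requires Bul1/2. The YPT6 deletion blocks recycling, making the otherwise inefficient vacuolar sorting easy to see.

We will therefore retain proline, average the internal fraction of fluorescence for each independent culture, and compare the ammonium-induced change between genotypes. Internalization that is lost upon deleting BUL1 and BUL2 will be reported as a Bul1/2 requirement for the ammonium response of proline-grown cells.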